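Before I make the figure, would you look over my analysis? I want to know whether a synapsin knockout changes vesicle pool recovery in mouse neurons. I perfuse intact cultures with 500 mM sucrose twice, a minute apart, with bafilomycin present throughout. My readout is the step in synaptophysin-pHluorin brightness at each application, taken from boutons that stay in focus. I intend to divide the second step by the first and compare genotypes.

Hypertonic sucrose can raise a patch pipette's access resistance, so a large second current may look small even after full refilling. That matters when release is measured in whole-cell voltage clamp. Your readout is light from intact cells, and no current passes through a pipette, so this artifact cannot enter your ratio.

Go ahead as planned. Measure each brightness step from the baseline immediately preceding it, divide the second by the first, and average within each coverslip. Then compare recovery at one minute between genotypes across independent cultures.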